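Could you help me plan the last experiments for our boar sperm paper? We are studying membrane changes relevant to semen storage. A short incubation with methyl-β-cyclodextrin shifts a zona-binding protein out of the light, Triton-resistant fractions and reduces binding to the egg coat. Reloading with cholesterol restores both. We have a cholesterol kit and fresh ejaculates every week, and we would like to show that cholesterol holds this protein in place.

Your priority is to learn which lipids the sperm lose. Mild cyclodextrin can strip phosphatidylcholine and sphingolipids with little apparent change in bulk cholesterol, and reloading might compensate for them. Neither the kit nor the rescue would reveal that. Results vary between laboratories, so test it in sperm directly.

1. Split at least three independent ejaculates into vehicle, treated, reloaded and time-matched recovery samples.
2. Wash and disrupt the cells, clear nuclei, and pellet membranes without detergent at 100,000 × g for an hour.
3. Assay protein and cholesterol, then quantify phosphatidylcholine and sphingolipids in chloroform-methanol extracts by mass spectrometry.
4. Calculate 1 − treated/vehicle for each lipid per milligram of protein.
5. Blot total target and flotillin, and measure their buoyant shares even if cholesterol hasn't moved.

A loss confined to cholesterol, corrected along with the phenotype by reloading, supports your idea. If other lipids drop, describe a cyclodextrin-sensitive effect reversed by cholesterol loading. Establishing cholesterol's role requires lowering it another way, and whether displacement causes the weaker binding remains a separate question.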